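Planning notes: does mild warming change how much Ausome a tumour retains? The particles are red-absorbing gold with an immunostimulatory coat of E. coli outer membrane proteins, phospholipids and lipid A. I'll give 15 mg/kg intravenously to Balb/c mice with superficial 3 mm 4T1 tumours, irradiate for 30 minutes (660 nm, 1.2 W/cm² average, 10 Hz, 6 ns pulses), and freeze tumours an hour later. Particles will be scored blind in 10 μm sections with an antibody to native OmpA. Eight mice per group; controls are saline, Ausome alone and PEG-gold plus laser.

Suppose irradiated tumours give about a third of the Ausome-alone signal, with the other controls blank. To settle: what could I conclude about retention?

Your comparison assumes that each particle stains equally well with or without irradiation, so consider what the coat experiences. At 10 Hz, 1.2 W/cm² means 120 mJ/cm² per pulse, or about 20 MW/cm² during each 6 ns. For a particle a few tens of nanometres across, even a modest absorption cross-section of 100 nm² gives a rough temperature jump of 100–200 °C, and stronger absorption gives more. The particle cools between pulses, so the tumour can be only mildly warm while the coat undergoes 18,000 severe heating cycles. A superficial 3 mm tumour offers limited shielding from red light.

Those conditions can unfold OmpA or strip it from the gold, and your antibody needs the native protein. Losing two thirds of the detectable epitope is entirely plausible with all the gold still present. This error occurs only in the irradiated Ausome group, so it does not cancel. Saline and PEG-gold have no OmpA and would be blank either way.

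Coat damage might also weaken immune stimulation and thereby change retention. However, lipid A is more heat-tolerant than a protein conformation, and an altered immune response would have to change tumour particle content threefold within about ninety minutes. That is much less likely than loss of staining. Warming can change perfusion and permeability too, but that tends to increase delivery while particles are circulating.

You could therefore conclude only that irradiated tumours contain less detectable native OmpA. The likeliest cause is coat damage, and gold retention could be unchanged or even higher. Measure gold per gram of tumour by ICP-MS, and irradiate Ausome in vitro with the same pulses to compare antibody binding at equal gold against untreated and bath-warmed particles. To study mild warming itself, use continuous-wave light or external heating matched to the same tumour temperature.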